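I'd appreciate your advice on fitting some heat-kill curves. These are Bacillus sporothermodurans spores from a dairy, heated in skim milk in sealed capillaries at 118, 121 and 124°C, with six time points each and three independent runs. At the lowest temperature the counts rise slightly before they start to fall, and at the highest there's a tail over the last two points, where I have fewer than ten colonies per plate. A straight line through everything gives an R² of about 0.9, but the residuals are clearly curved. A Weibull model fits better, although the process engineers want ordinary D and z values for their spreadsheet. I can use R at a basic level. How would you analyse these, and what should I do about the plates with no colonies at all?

I'd give the engineers D and z from the log-linear part of each curve, with the shoulder and tail reported separately. Keep the empty plates as zero counts, since dropping them or substituting the detection limit can create a false tail.

1. Enter one row per plate, with temperature, run, time, colonies and the equivalent volume of undiluted milk plated. Correct the times for capillary heat-up.

2. Choose the straight region from plots of each run. The rise at 118°C is most likely heat activation, so start after the peak. Leave the 124°C tail out of this fit for now, but keep any zeros within your chosen time range.

3. Fit the raw counts, which handles zeros and low numbers properly. For each temperature, use `fit <- MASS::glm.nb(colonies ~ factor(run) + time + offset(log(volume)), data = d)`. D is then `-log(10)/coef(fit)["time"]`.

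4. Repeat for each run separately, dropping the run term, and regress log10 D on temperature. Then z is minus one over the slope. Give its confidence interval, which may be wide over only 6°C, and warn against extrapolating to UHT temperatures.

5. Test the tail by comparing its counts with the line's predictions. Six colonies where four are expected is noise, whereas six where 0.01 are expected, in all three runs, needs explaining. Clumps, a resistant subpopulation or contamination are the likely causes, so check that the colonies are your organism.

If the tail is real, or fewer than three or four points lie on the line, use Weibull to report the time to the required log reduction, within your measured range. That time divided by the number of logs gives the engineers an equivalent D, valid for that target only. Weibull's delta is not a D value, and the model can't reproduce the initial rise.

On graphs, show zeros as open symbols at the detection limit. Next time, use about ten time points and plate the whole capillary at the late ones.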